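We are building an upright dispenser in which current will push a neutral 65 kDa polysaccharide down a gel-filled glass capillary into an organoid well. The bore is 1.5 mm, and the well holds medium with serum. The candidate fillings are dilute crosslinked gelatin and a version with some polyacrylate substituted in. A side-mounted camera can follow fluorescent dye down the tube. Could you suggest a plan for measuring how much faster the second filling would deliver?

Your camera will record a front that advances through both diffusion and field-driven transport of the particular dye you load. Its speed therefore need not equal that of the liquid or your cargo. In shallow channels of 2% crosslinked gelatin, 70 kDa dextran moves at around half the rate of 3 kDa dextran. With 1.5% gelatin and 0.5% polyacrylate, it moves at around 1.5 times the rate. A small dye can consequently show only a third of the between-gel ratio that applies to large molecules.

Outcomes differ from lab to lab, and your fillings and geometry may differ too, so this plan checks the effect in your capillaries.

1. Prepare neutral fluorescent dextrans of 3, 10 and 70 kDa at 100 µM each. The largest is your best proxy for the cargo. Check all three for residual charge, which would add electrophoresis.
2. Fill at least three capillaries per gel for each tracer, and equilibrate them in the organoid medium. Saline could make mobility in gelatin look nearly twice as high.
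3. Measure the resistance R of each gel column of length L, and obtain the field at current I from E = IR/L. Remeasure R during long runs.
4. Start well below 1 V/mm and monitor temperature. That field suits channels 0.4 mm deep, but may overheat your wider column.
5. Film the sizes side by side with current on, then for the same duration with it off. Compute μ = (v_on − v_off)/E for each tube.
6. Divide mean mobility in the blend by that in gelatin for each size, with an uncertainty. Do not assume that the 10 kDa value will fall in the middle. Describe any size-dependent values as tracer transport, not liquid flow.

Only agreement within error would justify one ratio for the whole range. Choose the dispenser's filling from the 70 kDa comparison.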